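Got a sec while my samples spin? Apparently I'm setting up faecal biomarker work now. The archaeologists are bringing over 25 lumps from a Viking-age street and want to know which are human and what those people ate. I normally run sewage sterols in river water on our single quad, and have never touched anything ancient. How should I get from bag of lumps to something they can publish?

Your single quad will do for the lipids, assuming it's GC-MS. Add bile acids to your sterol method to provisionally identify the producer.

- Photograph each lump, archive half, cleanly reserve 0.25 g of interior for DNA, and powder about 0.5 g of dried interior.
- Add internal standards, extract with 2:1 dichloromethane/methanol, saponify, and separate neutrals from acids. Methylate the acids, silylate both fractions, and run scan plus SIM.
- Dominant coprostanol with deoxycholic and lithocholic acids suggests human. Hyodeoxycholic acid indicates pig, dominant 5β-stigmastanol herbivores, and cholesterol with little stanol dog.
- Include blanks, reference dung and surrounding soil, since street filth makes sewage ratio thresholds unreliable.
- Have an ancient DNA lab check the host of every human-like lump, since scavenging dogs may give the same lipids. Report those dominated by dog DNA as possibly canine, and those without usable DNA as unconfirmed.

Sterols say little about the menu, so send the confirmed human ones to an environmental archaeologist for bran, seeds, pollen, bone and parasite eggs. Pilot three first, and get them out of plastic and into foil.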